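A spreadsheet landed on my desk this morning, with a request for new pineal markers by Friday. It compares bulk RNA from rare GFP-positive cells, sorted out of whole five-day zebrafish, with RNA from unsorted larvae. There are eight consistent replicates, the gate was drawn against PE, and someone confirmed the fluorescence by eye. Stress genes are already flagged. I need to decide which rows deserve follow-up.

The first rows may belong to the pancreas. Digestive cells can survive that gate and the visual check in every replicate, and their abundant, exclusive transcripts can outscore both pineal and stress genes. I will label the leaders by organ and set aside any enzyme block, along with genes tracking it. Then I will find the established pineal-restricted markers and search at least as deep as they lie, even hundreds of rows down. Candidates across that stretch need in situ hybridization in intact larvae, because qPCR on sorted material would repeat any contamination.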